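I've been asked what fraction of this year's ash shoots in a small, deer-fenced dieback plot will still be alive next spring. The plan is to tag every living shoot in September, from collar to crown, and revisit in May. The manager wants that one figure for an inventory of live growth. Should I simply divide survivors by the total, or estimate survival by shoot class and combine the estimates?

Deer browsing would be most people's worry, but the fence deals with that. I notice instead that unlike members are going into one average, which misleads when the measured part stands for a whole that it doesn't match. A DNA replication origin can seem stronger merely because a deletion moves the assayed site nearer the peak of its signal.

In ash, very vigorous shoots with over 20 leaves, typically collar sprouts, can die much less often than ordinary shoots, though nobody knows why. They can thus flatter badly damaged trees, and they may well raise my figure.

But I'm not grading trees, and my count is a census. A surviving sprout is live growth, and belongs in the inventory. Class estimates weighted by their shares would return exactly the same number. I'll divide survivors by the total.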